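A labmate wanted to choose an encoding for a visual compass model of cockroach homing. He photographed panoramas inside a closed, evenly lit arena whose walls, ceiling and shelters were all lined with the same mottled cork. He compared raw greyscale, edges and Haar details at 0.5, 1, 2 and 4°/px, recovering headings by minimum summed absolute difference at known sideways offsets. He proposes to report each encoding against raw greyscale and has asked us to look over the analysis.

His baseline is sound. Raw greyscale becomes an unfair comparator when bright sky lies behind darker objects. That contrast dominates the pixel differences, while edge and wavelet encodings turn the uniform region into zeros and get credit simply for removing it. Here the camera sees evenly lit cork in every direction, including overhead. There is no sky or similar bright, blank expanse, so there is nothing to mask.

He should go ahead as proposed. For each encoding and resolution, he can count a heading error above 22.5° as a failure and give the offset at which a tenth of locations fail. Repeating the calculation with other error cutoffs will show whether the order is stable. If the model must cope with body tilt or blocked views, he should also try 5° and 10° of pitch and roll, and an added obstruction.

An encoding that tolerates more displacement than raw greyscale can fairly be called better than pixel intensities in this arena. He should keep the conclusion to those conditions.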